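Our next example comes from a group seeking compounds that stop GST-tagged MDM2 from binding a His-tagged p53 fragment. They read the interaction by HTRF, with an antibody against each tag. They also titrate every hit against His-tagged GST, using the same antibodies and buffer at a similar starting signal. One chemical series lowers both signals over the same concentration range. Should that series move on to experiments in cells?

No, they should reject it. You would hesitate if the control were MDM2 carrying both tags, because a real binder might lower that signal by acting on MDM2 itself. You would then keep the series, run a matched tag-only control, and test direct binding if that stayed flat.

But look at what is in these control wells. His-tagged GST contains neither partner nor any close relative, so binding to MDM2 cannot explain the drop. The matching potency points to interference with the tags or detection, and the usual reading stands.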